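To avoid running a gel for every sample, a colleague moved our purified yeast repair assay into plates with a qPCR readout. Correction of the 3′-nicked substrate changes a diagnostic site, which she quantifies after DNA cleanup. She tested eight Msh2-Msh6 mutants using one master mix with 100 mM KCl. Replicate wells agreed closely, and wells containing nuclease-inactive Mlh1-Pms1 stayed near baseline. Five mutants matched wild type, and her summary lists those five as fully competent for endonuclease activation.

The measurements look precise, but the five assignments are premature. The qPCR counts products made in the repair mixture, so it inherits that mixture's blind spots. At 100 mM KCl, a poor activator can generate a full yield of product. That product still depends on Mlh1-Pms1 catalysis, which is why the baseline wells cannot resolve the issue.

The main revision is to give every mutant and wild type two sets of wells, one at 100 and one at 140 mM total KCl. Support for that upper value is sparse, so she should try wild type first and, if necessary, settle on the highest intermediate level that leaves it fully active.

Her plate worksheet should sum salt concentration times volume for all additions, including proteins, and divide by the well volume at each stage. She can then top up each well to its target. DNA cleanup should stay in the workflow so that the differing salt does not reach the PCR.

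She should also verify that omitting Mlh1-Pms1 leaves little repair, titrating Exo1 from roughly 0.2 nM for 5 nM substrate. Each reaction should begin with DNA, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC held at 30 °C for ten minutes in ATP, 4–5 mM magnesium and 0.5 mM manganese. The other proteins follow.

Some gels remain necessary, because a two-hour repair endpoint can understate a partial activation defect. I recommend thirty-minute incision reactions without Exo1, RPA or polymerase, followed by denaturing electrophoresis and probing of the nicked strand. These must use the same two salt totals as the plate, or a buffer effect could be mistaken for a difference between instruments.

The revised summary should list (mutant − background)/(wild type − background) at each concentration, using product amounts from three or more independent experiments. Mutants that lose ground at higher salt should be marked salt-sensitive. The others remain provisional until tested in cells, since nicking can survive the loss of functions such as sliding-clamp formation.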